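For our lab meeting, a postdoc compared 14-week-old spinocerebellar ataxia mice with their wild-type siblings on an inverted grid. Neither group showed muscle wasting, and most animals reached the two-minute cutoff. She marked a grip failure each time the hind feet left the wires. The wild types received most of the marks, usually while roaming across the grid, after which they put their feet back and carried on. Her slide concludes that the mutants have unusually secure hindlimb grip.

The telling detail is that the wild types carried on climbing after each supposed failure. Hanging from the forelimbs and then continuing suggests competence. Ataxic mice seldom do it, probably because they need every foothold, so her slide may be presenting the deficit as an advantage.

A blinded scorer should relabel these events as hindlimb releases and provisionally read more as better. Obvious missed grasps and slips straight into a fall belong in another tally, and forelimb releases in a neutral one. The scorer should also count and time immobility, expecting more in impaired mice. A threshold near 1 s, fixed using coded pilot footage, will catch pauses that a 3 s rule misses. Her similar hang times permit raw counts but do not show normal function.

This reading has little validation across models, so she should correlate each score with beam performance within genotype, using Spearman's method. Releases that go with more missteps would need reconsidering. Even a confirmed pattern leaves fatigue and reduced exploration as possible contributors.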